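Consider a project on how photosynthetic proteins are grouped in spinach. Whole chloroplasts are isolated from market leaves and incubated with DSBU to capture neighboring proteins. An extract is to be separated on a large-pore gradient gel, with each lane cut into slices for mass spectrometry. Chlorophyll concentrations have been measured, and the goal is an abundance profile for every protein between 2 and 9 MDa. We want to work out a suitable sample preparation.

A slice's signal scales with assembly abundance × fraction extracted × fraction remaining together. Mild detergents protect the last factor. Once DSBU secures that factor covalently, extraction becomes limiting: digitonin releases little, and dodecyl maltoside yields mainly species below 2 MDa. It follows that a harsher detergent can increase the product. Use about 1 mM DSBU, solubilize in 1% SDS, and supply charge through 0.1% SDS in the cathode buffer, omitting all Coomassie. The evidence is thin and confined to Arabidopsis, so compare detergents in spinach by high-mass MS intensity and cross-link counts.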